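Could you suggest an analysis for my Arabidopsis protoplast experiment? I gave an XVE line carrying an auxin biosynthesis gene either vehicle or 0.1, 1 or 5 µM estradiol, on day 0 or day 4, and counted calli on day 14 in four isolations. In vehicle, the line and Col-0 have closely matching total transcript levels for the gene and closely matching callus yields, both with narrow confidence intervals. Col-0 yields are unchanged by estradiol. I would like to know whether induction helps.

You can compare induced wells with vehicle wells of the same line. That comparison misleads when an uninduced construct leaks enough of a dose-sensitive gene to change callus formation, so that the control already contains part of the effect. Your vehicle-treated line matches Col-0 in both expression and yield, which makes it a sound baseline. Your Col-0 wells also cover any effect of estradiol itself.

1. Divide calli by protoplasts plated for each well, averaging any subsamples first.
2. Fit the line's efficiencies with dose and induction day as factors, including their interaction, and with isolation as a block.
3. Compare each dose with the vehicle added on the same day. Apply Holm correction across those six tests.
4. Report each difference with its confidence interval, and plot all four isolations.

Keep the doses and days separate in your figure. Mild induction can help where strong induction does not, and treatment shortly before division can outperform treatment at plating. A clear increase over the matching vehicle can be read as a benefit of induction.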